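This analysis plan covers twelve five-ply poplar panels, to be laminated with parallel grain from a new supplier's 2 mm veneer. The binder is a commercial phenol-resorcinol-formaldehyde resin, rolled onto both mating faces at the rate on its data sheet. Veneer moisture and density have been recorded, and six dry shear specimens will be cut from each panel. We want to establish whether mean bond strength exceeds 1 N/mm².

Spreading both faces is customary, but it can cause severe delamination in poplar when citric acid alone is the binder and the wood's own polymers must form the joint. That situation calls for one coated face against a bare one. Our resin cures into its own adhesive layer, so the concern does not apply. We will spread both faces and press as the manufacturer directs. We will record edge separation, average the specimens within each panel, and calculate a 95% confidence interval from the twelve averages. The requirement is met if its lower limit exceeds 1 N/mm².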